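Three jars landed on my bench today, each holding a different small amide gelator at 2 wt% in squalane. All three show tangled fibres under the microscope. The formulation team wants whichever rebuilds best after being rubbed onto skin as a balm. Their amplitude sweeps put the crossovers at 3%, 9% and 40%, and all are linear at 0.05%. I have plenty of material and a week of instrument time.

My first thought is to shear at 100%, since all three will flow there. But G″ above G′ only tells me that they have yielded. Much of the network may survive and reconnect, whereas rubbing imposes far larger strains. A gel that heals almost completely in that test could lose most of its modulus on skin. The crossovers cannot rank healing either.

So I need to reach about 700%. At 1 Hz, I will establish G′₀ at 0.05%, then climb from 100% to 700% in hundreds, holding each level for 3 minutes and returning to 0.05% for 30. I will always calculate 100 × recovered G′ / G′₀, so that damage cannot hide in a shrinking denominator.

That climb also accumulates history. Fresh loadings will therefore get 100%, 700% or the strain that halved recovery, in three matched cycles of 10 minutes on and 50 off. I will watch for edge fracture and repeat poor results at another gap.

The 700% figure rests on little evidence, so I will look at where my own curves fall. The team gets both mild and severe values, with the severe one guiding my choice.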